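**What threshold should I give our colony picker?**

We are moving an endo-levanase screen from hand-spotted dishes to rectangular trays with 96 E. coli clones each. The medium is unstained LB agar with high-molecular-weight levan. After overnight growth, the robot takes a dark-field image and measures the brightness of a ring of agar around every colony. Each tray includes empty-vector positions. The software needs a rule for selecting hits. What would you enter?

**Best answer:** Flag rings that are either brighter or darker than the empty-vector range. Partial levan hydrolysis can increase scattering, which looks bright in dark field, so a clearing-only threshold can reject good clones. Measure several narrow rings, because a clear centre and turbid border could cancel when averaged.

There is no established cutoff, so validate one tray first. Punch out flagged, distant and control agar, melt it at 100°C, and separate 0.5 µL samples by silica thin-layer chromatography. Oligosaccharide ladders found only in flagged agar support endo-cleavage and your picking rule.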